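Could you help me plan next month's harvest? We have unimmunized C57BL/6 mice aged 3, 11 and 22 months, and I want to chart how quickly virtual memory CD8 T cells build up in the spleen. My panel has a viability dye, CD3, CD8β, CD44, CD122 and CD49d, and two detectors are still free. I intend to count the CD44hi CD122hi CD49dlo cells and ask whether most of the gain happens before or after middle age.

Use one of those detectors for Ly49, and split your gate with it before counting anything. Alongside virtual memory cells (TVM), that gate holds a substantial population of Ly49+ CD8 regulatory T cells (Tregs). These peak at about 10–12 months and then decline, while Ly49− TVM keep accumulating. Your pooled curve would overstate the gain by 11 months and understate the gain afterward. Genotype comparisons suffer too, since TVM need T-bet and the Tregs apparently do not.

Here is the plan I would follow.

1. Put extra animals in the oldest group, because mice beyond 20 months vary widely.
2. Count the cells in each spleen, then stain with your panel plus anti-Ly49C/F/I/H, clone 14B11, in its own channel. It mainly detects Ly49F on these cells. Adding Ly49A and Ly49G2 catches some cells it misses.
3. Gate live singlet CD3+ CD8β+ lymphocytes, then CD44hi, then CD122hi CD49dlo.
4. Divide that gate into Ly49− and Ly49+ cells, using naive CD8 cells as the negative reference and NK cells as the positive one.
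5. Record the Ly49+ fraction, f, for every mouse. TVM frequency is the original gate frequency × (1 − f). A single correction for all ages would leave the curve's shape just as wrong.
6. Report both populations as percentages of CD8 cells and as cells per spleen.
7. Fix an aliquot and stain for Helios, which should be strongly enriched among Ly49+ cells. Foxp3 will not identify these Tregs.

Answer your timing question from the Ly49− curve. Call the other fraction Treg-enriched, since its Helios− members have no settled identity. Findings differ between labs, so plot f against age to check whether your colony follows this pattern.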